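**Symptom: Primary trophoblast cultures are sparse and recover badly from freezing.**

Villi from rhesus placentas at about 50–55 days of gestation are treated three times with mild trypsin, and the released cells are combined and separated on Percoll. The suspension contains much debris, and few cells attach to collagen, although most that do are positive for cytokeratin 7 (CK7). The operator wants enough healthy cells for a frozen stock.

**Likely cause:** Collection ended before the best cells came free. Stopping early to avoid stroma can sacrifice most of the yield, whereas later harvests can exceed 90% purity after Percoll and plating.

**Remedy:** Make the stock from rounds 4–8. At 37 °C, give two unagitated 10-minute rounds in 0.1% and then 0.2% trypsin, followed by six agitated 30-minute rounds in 0.2%. Set the first three supernatants aside. Bring each later one to 10% serum, then pellet, pool and filter. Spin on 30%/65% Percoll for 20 minutes and wash the interface cells.

**Verification:** Stain both pools for CK7, vimentin and nuclei after 24 hours on collagen. Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei, and should reach 90%. CK7 alone flatters the early pool, where roughly half the cells may express both markers.

**Limits:** The cutoff has only limited support. For each new lot or schedule, compare individual rounds for purity, yield, attachment and thaw recovery. End collection when yield drops or vimentin-only cells increase.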